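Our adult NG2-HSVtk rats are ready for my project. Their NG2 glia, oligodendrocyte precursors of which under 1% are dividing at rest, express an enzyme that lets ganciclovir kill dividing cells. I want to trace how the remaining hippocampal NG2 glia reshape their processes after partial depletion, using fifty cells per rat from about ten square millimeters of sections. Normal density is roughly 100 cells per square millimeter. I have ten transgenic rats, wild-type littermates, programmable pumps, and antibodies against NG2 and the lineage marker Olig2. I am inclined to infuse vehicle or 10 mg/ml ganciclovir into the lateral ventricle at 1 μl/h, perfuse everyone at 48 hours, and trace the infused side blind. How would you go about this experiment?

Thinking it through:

With under 1% of NG2 glia dividing, we might expect 48 hours of ganciclovir to remove almost none. But that figure describes undisturbed tissue. These cells maintain their spacing by dividing when a neighbor disappears, so each death can recruit more cells into the vulnerable state. Killing could therefore accelerate, and the resting fraction cannot tell us whether two days leaves most cells or hardly any.

Drug supply is unlikely to restrain this. We would deliver 10 μg/h into cerebrospinal fluid that turns over at roughly 150 μl/h, giving a few hundred micromolar. Tissue levels will be lower, but probably ample near the ventricle while the pump runs.

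Our sampling area normally holds about 1,000 cells, so finding fifty requires 5% survival even if every one is traceable. With cut arbors and dying cells excluded, we need several times that. Severe depletion would also risk inflammation and neuronal injury, leaving us describing damaged remnants. Perfusing everyone together stakes all ten rats on missing both extremes.

Cell identity is more manageable. Pericytes and some macrophages also carry NG2, but requiring Olig2 excludes them. Toxicity from the drug or cannula is covered if wild-type littermates receive the same ganciclovir infusion, which also spares transgenic animals.

I would find the depletion window first, since overshooting is a real risk, although I cannot say it is certain. We would infuse four transgenic rats at the planned rate, perfuse one each at 12, 24, 48 and 72 hours, and count NG2 and Olig2 double-positive cells against wild-type tissue. That gives only a rough curve, but should reveal where about half remain. We would then program that infusion duration for the other six and their ganciclovir-treated littermates, perfuse at the matching time, and trace blind, treating the rat as the unit of analysis. If even 12 hours removes too many, we should shorten the infusion before committing the rest.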